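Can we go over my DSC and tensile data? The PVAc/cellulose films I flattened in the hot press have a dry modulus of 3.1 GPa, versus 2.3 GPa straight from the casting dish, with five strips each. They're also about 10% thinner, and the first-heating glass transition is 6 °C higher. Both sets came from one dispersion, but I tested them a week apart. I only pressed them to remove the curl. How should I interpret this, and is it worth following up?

My best guess is that pressing drove out residual water or solvent. Both plasticize PVAc, so losing them raises the glass transition and modulus together. Hot pressing can also stiffen PVAc/cellulose nanocrystal films by about this much, possibly by densifying them and aligning the crystals. Closing voids is only part of it, though: 10% less thickness alone raises calculated modulus by about 11%, against your 35%. Different humidity or aging over that week could also matter.

It's worth one controlled repeat. Split one film, press half, dry both to constant mass under vacuum, and test them the same day after identical conditioning. Compare mass loss by TGA, density and second-heating DSC, and check tensile strength, which may rise too.

If the differences vanish, it was drying or storage. If the pressed half stays stiffer, look at densification, alignment or better cellulose contact. Meanwhile, press all your samples identically and don't pool the two sets.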